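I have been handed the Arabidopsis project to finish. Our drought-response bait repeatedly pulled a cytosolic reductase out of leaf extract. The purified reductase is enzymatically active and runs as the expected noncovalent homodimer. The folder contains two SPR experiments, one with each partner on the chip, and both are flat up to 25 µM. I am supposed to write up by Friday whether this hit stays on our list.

I could get exactly these data if the bait recognizes the face where the two subunits meet. Leaf extract may contain free subunits, while our concentrated stock is mostly paired. Swapping orientations would leave that face buried, so I need to test the monomer before deciding.

I'll amine-couple the reductase sparsely, with light activation, so most dimers hang by one subunit, and note the immobilized response. Then I'll pulse 10 mM glycine for 30–60 seconds, working from pH 3 toward pH 2 only as far as necessary. Back in running buffer, the response should settle at half. That is my essential checkpoint, because without it another flat trace resolves nothing.

Next I'll repeat the bait series, 0.05–25 µM. Acid might make things sticky, so I need an unrelated analyte and an unrelated acid-treated surface too. Specific, concentration-dependent binding keeps the hit, labeled as monomer binding. A halved surface that stays negative lets me drop it.

Precedent is thin, so I can't guess the odds, but checking costs me one chip.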